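It is tempting to call a mutation dispensable when evolved bacteria still grow on a nutrient after that mutation is reversed. If their preculture contained the nutrient, however, fresh mutants with the same ability have probably spread before the test. A result obtained from descendants need not describe their ancestor.

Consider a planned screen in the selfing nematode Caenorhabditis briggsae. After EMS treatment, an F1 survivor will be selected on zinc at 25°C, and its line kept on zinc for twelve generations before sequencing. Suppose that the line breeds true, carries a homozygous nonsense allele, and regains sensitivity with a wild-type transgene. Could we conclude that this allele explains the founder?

Again the evidence comes from descendants, among which the more prolific genotypes have had time to prevail. The twelve generations correspond to the preculture, and rescue to the growth test.

Rescue suggests a recessive loss of function, yet the founder was presumably heterozygous. In C. elegans, two such mutations can jointly protect a double heterozygote. One can then become fixed and suffice, while a partner in an essential gene is probably eliminated. The same undercount is a reasonable suspicion in C. briggsae.

The result therefore explains only the late line. To explain the founder, save its first descendants, sequence them beside the parent, and retain heterozygous calls. Recreate the nonsense allele in a clean background. If one copy reproduces the founder's survival, no partner is needed. Otherwise, compare candidate double heterozygotes with both singles at the original zinc dose.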